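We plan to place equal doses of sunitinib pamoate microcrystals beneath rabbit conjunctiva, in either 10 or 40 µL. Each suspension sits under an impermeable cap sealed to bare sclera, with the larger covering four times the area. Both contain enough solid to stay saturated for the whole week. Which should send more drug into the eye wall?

Spreading a fixed dose can backfire if it also widens an escape route. With free subconjunctival injections of these crystals, a small bleb can deliver several times more to the retina than a large one, probably because less is lost to conjunctival vessels and lymphatics.

That requires the depot to be open to the conjunctiva. Your caps close off that side, so all the extra absorbing area is sclera.

Expect more total uptake from the 40 µL depot. Saturation holds the driving concentration equal, and by Fick's law transfer across comparable tissue rises with area. Run the comparison as planned, using the wider cap if greater uptake is your aim.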